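Osmolality correction is supposed to make watery and concentrated urine samples comparable. My reading says that it fails for signals that don't dilute, such as instrument noise. Dividing these constant values by a falling osmolality manufactures an increase whenever people drink more.

I also read about drugs that lock topoisomerase enzymes onto cut DNA. The concentration giving half-maximal cutting is judged against each enzyme's own ceiling. If a variant's ceiling collapses, that concentration can look normal despite real resistance. One moving reference invents an effect and the other hides one, and only the unscaled numbers expose either.

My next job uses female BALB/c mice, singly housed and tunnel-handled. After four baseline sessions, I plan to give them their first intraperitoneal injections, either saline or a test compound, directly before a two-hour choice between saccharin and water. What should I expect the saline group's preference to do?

I would have said nothing at all, but this is another score whose reference is free to move. Combined intake stands where osmolality and the enzyme's ceiling stood. In male C57BL/6 mice offered sucrose, an unfamiliar saline injection raises water intake and so lowers preference, with sweet intake barely affected. Sex, strain and sweetener all differ here, so I can only suspect a fall. If it comes, it could pass for lost reward or swamp the compound's effect.

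I will find out before using any compound, by giving saline first and plotting the two drip-corrected volumes separately. The signature should be more water with unchanged saccharin. If I see it, I will inject on consecutive days, the schedule under which it fades in males, and start the experiment only when water intake after injection is back at its uninjected level.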